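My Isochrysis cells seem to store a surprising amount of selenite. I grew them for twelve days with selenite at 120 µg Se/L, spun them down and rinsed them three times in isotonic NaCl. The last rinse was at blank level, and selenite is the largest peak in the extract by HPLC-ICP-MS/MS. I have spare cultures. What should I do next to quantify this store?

Selenite can cling to cells through saline rinses and emerge only on extraction, so your blank rinse does not establish storage. Pool your spares and give portions one, two or three cold centrifugal washes, with or without 25 mM sodium phosphate in the saline at pH 7.5. Phosphate removes more selenite, probably by competing for surface sites, and generally spares organic selenium.

Confirm that for your alga by comparing the extracts per cell. Adopt three phosphate washes if selenite plateaus and organic peaks persist. Even then, what survives is not proven intracellular.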